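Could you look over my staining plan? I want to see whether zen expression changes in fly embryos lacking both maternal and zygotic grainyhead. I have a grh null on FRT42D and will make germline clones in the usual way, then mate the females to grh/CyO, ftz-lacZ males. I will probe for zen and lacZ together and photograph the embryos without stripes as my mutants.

Your photographs could mislabel balancer carriers as nulls, because ftz-lacZ may go undetected without maternal Grh. Unless about half the clone-derived embryos show stripes, validate another marker or leave zygotic genotype unassigned.

You also need different mothers. The usual 2R ovoD chromosome is lethal with grh, probably through an insertion in that gene. Instead, heat-shock hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae, mate the resulting virgins to your GFP-free males, and hand-select nonfluorescent embryos before fixing. These come from mutant clones, since heterozygous germlines make fluorescent eggs.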